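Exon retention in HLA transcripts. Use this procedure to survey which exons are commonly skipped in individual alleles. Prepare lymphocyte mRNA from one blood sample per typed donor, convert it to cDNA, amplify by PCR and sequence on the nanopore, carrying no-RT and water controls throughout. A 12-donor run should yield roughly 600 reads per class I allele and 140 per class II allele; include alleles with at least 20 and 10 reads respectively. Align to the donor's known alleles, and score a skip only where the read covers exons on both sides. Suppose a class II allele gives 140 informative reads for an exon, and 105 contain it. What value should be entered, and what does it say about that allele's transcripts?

Enter 75% retention (105/140). About three quarters of this allele's sequenced transcripts contain the exon and about one quarter skip it, so the full exon is usually included but skipping is common.

The denominator is appropriate because every informative read covers the exons on both sides. The 35 reads lacking the exon therefore join across it and cannot be explained as reads that ended early. Alignment to the donor's known alleles assigns them to the right allele, and clean no-RT and water controls exclude genomic DNA and reagent contamination as their source.

One might wonder whether 140 reads from a single blood sample are enough to trust. The binomial standard error is the square root of 0.75 × 0.25/140, or about 3.7 percentage points, giving a 95% interval of roughly 67–82%. Sampling and library preparation will add some scatter, but even doubling that margin leaves skipping at roughly 10–40%. To erase the finding, chance would have to turn a rare splice form into 35 of 140 reads, which is implausible with the many HLA transcripts in an ordinary lymphocyte preparation. A repeat might give 70% or 80%, and the survey's conclusion would be the same. Counts matter much more near the 10-read threshold, where a single read moves the value by ten points.

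Record the read counts beside the percentage, and list the exon as commonly skipped for this allele in this donor's lymphocytes.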